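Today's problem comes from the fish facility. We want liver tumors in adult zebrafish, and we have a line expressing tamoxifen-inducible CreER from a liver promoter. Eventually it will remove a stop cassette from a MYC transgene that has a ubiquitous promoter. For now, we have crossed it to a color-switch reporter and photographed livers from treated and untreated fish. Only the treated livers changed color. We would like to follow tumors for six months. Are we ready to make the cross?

Not yet, because those photographs tell you only about the liver. A Cre transgene can be active where its promoter would never lead you to look. Excision is permanent, so if MYC makes those stray cells divide, a few can become a mass.

Mice give us the warning. In Pax8rtTA;TetOCre animals that never receive doxycycline, the oviduct looks clean while thymic epithelium recombines. Inactivate the RB family with that driver, and the thymus grows until it fatally restricts breathing. The evidence for that leak is limited, and it cannot tell you where your fish line leaks. You have to look.

First, write three lists: where the promoter is expressed, where the line is known to leak, and where MYC could cause disease. Spend the most time on the third. MYC can cause leukemia in zebrafish, so the thymus and kidney marrow join the liver.

Second, divide age-matched reporter fish into treated and never-treated groups, starting with about six each. Keep their water separate.

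Third, collect every listed tissue from both groups. The untreated fish matter most, because they distinguish leak from activity that the drug induced in the wrong place.

Fourth, identify the vulnerable cell type with a marker, and divide labeled cells of that type by all cells of that type. In your fish thymus, count lymphoid cells. In the mouse example, you would count keratin-positive epithelium, which thymocytes would otherwise swamp.

Fifth, give each organ its own verdict.

If a vulnerable tissue is labeled, pilot the real MYC genotype with and without drug, since healthy reporter fish say little about an oncogene they lack. Compare health and histology with Cre-negative siblings through six months. If disease appears elsewhere, end the experiment earlier or validate another driver. Using less tamoxifen cannot stop something that happens without it.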